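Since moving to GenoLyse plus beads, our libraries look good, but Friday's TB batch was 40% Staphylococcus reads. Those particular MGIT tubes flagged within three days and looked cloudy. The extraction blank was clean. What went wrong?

Those MGIT cultures were almost certainly overgrown with Staphylococcus before extraction. TB usually takes a week or more to flag and forms granules in fairly clear broth, so cloudiness within three days is typical of contamination. The clean blank supports that, and I'd keep using GenoLyse plus beads.

The likely sources, in order, are these:

- Staphylococci survived specimen decontamination. Check the NaOH concentration, mixing and contact time, usually 15 to 20 minutes, and use freshly prepared NALC.
- PANTA was omitted, expired or stored badly. Suspect this if the affected tubes shared a vial, and reconstitute a fresh one.
- A shared buffer or handling step introduced them. Plate the buffer and check the culture processing negative control, since your extraction blank doesn't cover that stage.

To confirm, do a ZN stain and plate the broth on blood agar under your usual TB containment, reading it at 24 to 48 hours. The same staphylococcal strain across patients would suggest a laboratory source.

Friday's data may be usable. Filter the reads taxonomically and check for at least 30× TB depth, treating rrs and rrl resistance calls cautiously because contaminant reads can mismap there. If TB is present but shallow, sequence deeper. If it is scarce, decontaminate the broth again and reculture, or request a new specimen.

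In future, hold early or cloudy positives for a smear and purity plate before making libraries.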